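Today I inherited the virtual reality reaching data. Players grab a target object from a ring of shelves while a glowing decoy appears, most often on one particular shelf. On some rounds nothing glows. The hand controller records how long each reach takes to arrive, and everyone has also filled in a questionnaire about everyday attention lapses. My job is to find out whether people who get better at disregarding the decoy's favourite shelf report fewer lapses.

Ordinarily I would subtract favourite-shelf reach times from other-shelf times and correlate that saving, S, with lapses, Y. But a player who barely notices decoys has almost nothing to save, however well they learn. I could end up rediscovering distractibility.

So I need the rounds where nothing glows. Other-shelf time minus no-decoy time gives me capture, C. I will divide the other-shelf rounds between S and C to keep their noise separate, then calculate (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)] beside the plain correlation, bootstrapping both intervals. Since C is noisy, I should confirm the adjustment hierarchically.

Could a few players be carrying the score's consistency? I will plot odd against even rounds and mark squared minimum covariance determinant distances over 13.8. With and without those players, I will rerun both correlations and estimate reliabilities from thousands of within-condition splits, using 2r/(1+r). Evidence for reaching is thin, so my own estimates must decide.

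If adjustment erases the link, I cannot separate learning from distractibility. If reliability collapses, I cannot interpret a null either.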